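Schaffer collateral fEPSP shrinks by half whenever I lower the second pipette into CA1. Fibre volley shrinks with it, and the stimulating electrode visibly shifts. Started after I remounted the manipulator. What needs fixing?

The remounted manipulator is most likely touching or tugging the stimulating electrode's assembly. The electrode moves off its fibres and recruits fewer axons, which is why the volley and fEPSP shrink together.

To find the contact, watch the stimulating tip under magnification while running the second pipette through its travel with the tip clear of the slice. If the electrode moves, look for a holder, headstage or pipette shank brushing it, or for a cable or pressure line pulling on it. Check at the lowest position, where clearance may run out. Change the approach angle or move the base to leave a few millimetres of room, and secure each cable separately with a slack loop.

If nothing touches, suspect a loose or flexing mount. Press lightly on the remounted base and see whether the stimulating tip follows. Reseat the base on a clean, flat surface, tighten its bolts and clamps, and shorten any overhang. Check the stimulating electrode's clamp too, since it could have been knocked during the remount. If the two share a post or bracket, mount them separately.

If the shift only happens as you reach the tissue, the pipette is probably pushing the slice, a harp string or the chamber rim. Steepen the approach, enter between the strings, and advance slowly along the pipette's axis. Make sure the harp sits flat, and use only light positive pressure.

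Once it is fixed, record ten minutes of baseline, then lower and withdraw the pipette a few times. The tip should stay still, with the volley and fEPSP slope holding within about 5 to 10%.

If you need data before then, park the second pipette just above its target first, place the stimulating electrode last, and start your baseline once everything is in position. Avoid turning up the stimulus to compensate mid-recording, because you would be comparing different sets of fibres.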